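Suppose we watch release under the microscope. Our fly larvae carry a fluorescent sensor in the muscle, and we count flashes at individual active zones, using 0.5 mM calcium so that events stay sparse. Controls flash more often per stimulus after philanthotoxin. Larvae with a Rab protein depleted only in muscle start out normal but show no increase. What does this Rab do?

Most of you would image more boutons, then announce that it triggers homeostasis. But more boutons cannot tell you whether potentiation was triggered and simply couldn't be expressed in that bath. Even a total failure, from a muscle knockdown with a healthy baseline, can disappear at physiological calcium. So test both genotypes, with and without toxin, at 1.5 mM, keeping magnesium steady. Use voltage clamp if the flashes merge. Then give toxin at 0.5, raise calcium to 1.5, and measure at once. If compensation is complete, the trigger probably worked all along.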